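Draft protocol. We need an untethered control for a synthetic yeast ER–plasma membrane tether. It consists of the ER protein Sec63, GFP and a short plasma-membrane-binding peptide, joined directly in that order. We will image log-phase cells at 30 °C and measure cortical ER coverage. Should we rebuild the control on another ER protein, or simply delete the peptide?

Comments. Removing one part can disable whatever else relies on it. Replacing a bacterial kinase's tyrosines, for example, prevents phosphorylation but probably also breaks a subunit contact. Among tethers, Ist2 without its plasma membrane anchor can mislocalize and apparently aggregate, seemingly because its long disordered tail needs two attachments. Reports are mixed, so Ist2 users should check by imaging.

Your fusion has no such tail to release. Deletion leaves Sec63–GFP, a standard ER marker, so rebuilding gains nothing.

1. Put a stop codon after GFP.
2. Keep the promoter and vector unchanged.
3. Image both strains as planned, expecting nuclear and cortical ER in the control.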